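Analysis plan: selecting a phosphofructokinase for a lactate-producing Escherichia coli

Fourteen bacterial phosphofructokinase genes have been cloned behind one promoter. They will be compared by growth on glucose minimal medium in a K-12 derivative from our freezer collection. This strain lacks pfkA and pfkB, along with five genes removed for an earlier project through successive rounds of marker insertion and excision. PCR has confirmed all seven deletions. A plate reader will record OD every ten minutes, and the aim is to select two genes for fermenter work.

The host will be qualified before any gene is ranked. An unrelated defect could hold all adequate enzymes to one low growth rate. Comparison with native pfkA alone would miss this, because that control would be held to the same rate.

1. We will review the strain's history. Repeated marker excision leaves recombination sites that can permit rearrangements, which PCR of the intended deletions does not exclude. Since editing is routine here, a fresh host will be started at once.

2. We will grow the unedited wild-type parent, the host with empty vector, and the host with pfkA in replicate in the assay medium. The parent is essential, as it alone shows how fast healthy cells grow.

3. Growth rate µ will be the exponential-phase slope of ln(OD) against time, using blank-corrected readings. The deciding quantity is recovery = µ(host with pfkA)/µ(wild type).

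4. Low recovery, such as a third, together with nearly identical rates for dissimilar enzymes will mark the host as suspect. We set no fixed cutoff, because plasmid burden and expression level also affect recovery.

5. A suspect host will be replaced. We will delete only pfkA and pfkB with Cas9 in a healthy parent, preferably the production background, maintain it on a permissive carbon source such as glycerol, and cure the editing plasmids. Restoring one suspicious gene in the old strain may leave the real defect in place.

6. We will repeat the controls and then test all fourteen genes in the accepted host, since a shortlist from a capped strain may be noise. If rates still cluster, extract assays will show whether the enzymes are alike or growth is insensitive to them.

7. Lactate yield and by-products will be measured before selection. Rankings may shift with copy number, so finalists will be retested at the intended gene dosage.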